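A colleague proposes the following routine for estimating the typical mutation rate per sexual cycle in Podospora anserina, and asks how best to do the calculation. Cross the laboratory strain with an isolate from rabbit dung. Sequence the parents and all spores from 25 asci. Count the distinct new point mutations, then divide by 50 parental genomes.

Before pooling, establish that each parent performs repeat-induced point mutation (RIP). The Neurospora crassa isolate FGSC2225 barely does, even with a proficient mate, and including it roughly halves the estimate. That makes it worth checking in Podospora.

Use flanking variants to trace mutations to each parent, then inspect well-covered duplications for C-to-T or G-to-A clusters. Unequal totals alone don't show deficiency. If both parents are proficient, divide by 50. If only one produces clusters, with almost none from its mate across the asci, divide its own count by 25 and list the mate separately.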